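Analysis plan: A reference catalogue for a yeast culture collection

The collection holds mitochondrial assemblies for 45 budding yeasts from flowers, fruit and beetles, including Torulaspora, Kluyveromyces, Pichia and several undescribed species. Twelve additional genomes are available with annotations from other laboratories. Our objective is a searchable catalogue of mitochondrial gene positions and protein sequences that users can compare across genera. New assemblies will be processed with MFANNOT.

**Boundaries.** All assemblies will be run with `-g 4`, whatever their native code. Matching the setting to each species would let MFANNOT choose upstream AUA starts in the table 3 yeasts. The false, in-frame extensions would escape screens for internal stops and could resemble lineage traits.

**Translation.** Each species' code will be inferred with Codetta. Where CUN encodes leucine, we will retain the table 4 proteins. Where it encodes threonine, we will join the annotated exons, translate them with table 3 and amend the exported records. A custom table will be considered where AUA appears to remain isoleucine. Assignments for rare codons will be marked provisional, since inference is weak there and can miss further reassignments.

**External records.** The twelve existing annotations will be curated by the same rules before inclusion.

**Acceptance.** Core genes must begin with AUG unless direct evidence supports another start. We will compare N-termini and lengths with curated homologs, flagging overhangs that begin at AUA. Introns, truncations and readthroughs will receive separate manual review.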